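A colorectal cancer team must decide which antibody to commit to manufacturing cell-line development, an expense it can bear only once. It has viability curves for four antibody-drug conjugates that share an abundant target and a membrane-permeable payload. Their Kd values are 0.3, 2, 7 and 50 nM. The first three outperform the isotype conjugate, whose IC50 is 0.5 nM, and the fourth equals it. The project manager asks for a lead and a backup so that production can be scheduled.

The production choice depends on what these curves can reveal.

Killing in a well has two sources. Background killing comes from pinocytosis or free payload and needs no antigen. Targeted killing depends on occupancy, approximately C/(C + Kd), ignoring avidity.

Targeting is visible only while background leaves cells alive, so set C to the isotype's IC50. At 0.5 nM, the tightest binder occupies about 63% of its target and the weakest about 1%. The weakest could therefore match isotype even if it delivers payload well, and any selectivity cutoff would remove it.

Tumors add effects that wells lack. Tight binding tends to trap antibody near vessels and speed clearance, so the ranking can reverse. Evidence for reversal is limited and identifies no optimal Kd.

It follows that production should await an animal comparison. Advance every sound conjugate that binds specifically and internalizes. Match molar doses and drug loading, and include the isotype. Because high doses conceal differences, descend threefold until candidates separate. Measure circulating antibody for at least three weeks and regrowth for six to seven. Name the lead and backup on durable low-dose control and tolerability.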